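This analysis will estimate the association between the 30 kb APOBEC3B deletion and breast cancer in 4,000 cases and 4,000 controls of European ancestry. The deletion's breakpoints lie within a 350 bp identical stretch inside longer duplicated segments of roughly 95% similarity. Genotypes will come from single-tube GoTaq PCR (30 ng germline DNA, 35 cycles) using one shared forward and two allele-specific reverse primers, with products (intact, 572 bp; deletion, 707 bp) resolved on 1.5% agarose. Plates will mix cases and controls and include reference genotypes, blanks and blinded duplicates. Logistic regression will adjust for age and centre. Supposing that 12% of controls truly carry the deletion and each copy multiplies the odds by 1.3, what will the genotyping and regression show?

I first wonder whether there is really only one deletion to detect. Duplicated segments can recombine repeatedly, and a different junction might escape the primers. However, any crossover within the 350 bp identical stretch gives the same product, and the common APOBEC3B deletion behaves as an old, inherited allele. Alternative junctions would have to account for a sizeable share of deletions to matter. Even missing a tenth of carriers equally in both groups would barely move the odds ratio, because they would be diluted among thousands of non-carriers.

Next I consider what the reagents do to such similar sequences. GoTaq lacks proofreading, which helps here because it cannot trim away the discriminating 3′ bases of the primers. The shared primer and nucleotides could favour the shorter product late in cycling, but 572 and 707 bp amplify with similar efficiency, and 30 ng supplies roughly 4,500 copies of each allele in a heterozygote. A somewhat weaker band is plausible, whereas dropout is unlikely and should show in the reference heterozygotes.

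Repeated heating and cooling could also let the related products form heteroduplexes. These would arise in samples that already contain both alleles, so an extra faint band would not change the call. The agarose easily resolves a 135 bp difference, and mixed plates spread any evaporation or staining effects across both groups.

I therefore expect the genotyping to recover the true association. With 12% of controls carrying the deletion, its allele frequency is about 6.2%, rising to about 7.9% in cases. That means roughly 480 control carriers, including 15 homozygotes, and 610 case carriers (about 15%), including 25 homozygotes. The regression should give a per-copy odds ratio near 1.3, with a 95% confidence interval of roughly 1.15 to 1.47 and about 99% power at the 5% level.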